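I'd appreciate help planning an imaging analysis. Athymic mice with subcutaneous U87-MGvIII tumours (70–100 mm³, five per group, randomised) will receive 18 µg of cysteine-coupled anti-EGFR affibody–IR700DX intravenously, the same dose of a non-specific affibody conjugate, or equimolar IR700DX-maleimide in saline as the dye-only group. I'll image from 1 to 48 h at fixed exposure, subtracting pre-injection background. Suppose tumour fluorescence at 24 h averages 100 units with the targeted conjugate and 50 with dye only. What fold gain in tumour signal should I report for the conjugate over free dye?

We can divide 100 by 50 and get two, but let's check what produces the 50. Saline leaves the dye's maleimide largely reactive if the solution is fresh, whereas in the conjugate that group has already been used up. Once injected, it meets albumin's free cysteine 34. Our dose is roughly 2 nmol, against a few hundred nanomoles of plasma albumin, so we should expect much of it to couple within minutes.

That changes its distribution. Unreactive, hydrophilic IR700DX should clear fairly quickly, while labelled albumin circulates for many hours and accumulates in leaky tumours. At 24 h, this could account for most of the control signal. Even if it accounted for only half, our ratio would move from two to four. Hydrolysis during storage could reduce coupling, but we cannot count on it, and subtracting pre-injection background corrects none of this.

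We therefore shouldn't report a twofold gain over free dye. It is twofold over injected IR700DX-maleimide, probably mostly albumin-bound, and the gain over truly free dye is likely larger but unmeasured. To obtain it, we should use equimolar IR700DX carboxylate or maleimide quenched beforehand with cysteine. For EGFR-specific gain, we should compare against the non-specific affibody.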